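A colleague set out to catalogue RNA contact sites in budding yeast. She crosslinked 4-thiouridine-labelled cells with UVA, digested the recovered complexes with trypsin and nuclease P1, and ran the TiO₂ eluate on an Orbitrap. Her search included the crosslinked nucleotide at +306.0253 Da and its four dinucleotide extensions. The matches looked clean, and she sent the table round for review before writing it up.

Her list lacks +385.9916 Da, the single nucleotide with two phosphates (4-thio-UMP − H₂S + HPO₃). Although P1 produces 5′-monophosphates, this can be the commonest adduct in such eluates, and dinucleotide entries cannot catch it. Clean matches reveal nothing about that loss. She should add it, rerun, and compare adduct counts, since support for its dominance comes from one laboratory. To exclude phosphopeptides of equal mass, she should check fragments and treat a parallel sample with lambda phosphatase. Nucleotide-bound phosphate should survive while ordinary phosphopeptides largely vanish.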